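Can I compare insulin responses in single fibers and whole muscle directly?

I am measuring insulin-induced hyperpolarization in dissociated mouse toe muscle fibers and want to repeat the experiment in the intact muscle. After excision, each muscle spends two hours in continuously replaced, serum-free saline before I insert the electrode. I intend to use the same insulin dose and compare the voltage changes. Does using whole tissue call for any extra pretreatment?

Your design is fine. Extra pretreatment matters when tissue makes the signal itself and may already have saturated its response, as a ganglion can with nitric oxide. Insulin comes from the pancreas. Your muscle is cut off from the circulation and thoroughly washed, so it has no continuing supply to suppress.

Measure the potential before insulin and at fixed times afterward, subtract the baseline, and compare preparations, including vehicle controls for drift. Use surface fibers and allow time for diffusion, since insulin reaches the interior slowly.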